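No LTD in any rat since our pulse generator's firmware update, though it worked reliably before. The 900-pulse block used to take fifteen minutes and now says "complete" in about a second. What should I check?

Check the time units first. Nine hundred pulses in about a second is roughly 1 kHz, so the update has probably turned your one-second period into one millisecond. Pulses would then merge into a single flash, which wouldn't induce your LTD. Set the period to 1000 ms, or the frequency to 1 Hz, in a freshly built protocol, and re-enter the pulse width, since its units may have changed too. If a script sends the settings, correct them there.

To confirm, run the block into an oscilloscope with no rat attached. A rapid burst or one long pulse points to units. A single normal pulse means the repeat count or train duration has reset, so restore 900 pulses or 900 seconds. If pulses continue at 1 Hz after "complete", the message now only acknowledges the command, and sessions may have been stopped early. If correct settings still misbehave, roll back the firmware or drive the light from a DAQ or Arduino.

Before the next rat, record a full block with a photodiode at the fiber tip, confirming 900 pulses over fifteen minutes at your usual width and power. Check your other saved protocols too, including test pulses. Flag every session since the update as a failed induction. Those rats may be usable again if their baseline responses are unchanged.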